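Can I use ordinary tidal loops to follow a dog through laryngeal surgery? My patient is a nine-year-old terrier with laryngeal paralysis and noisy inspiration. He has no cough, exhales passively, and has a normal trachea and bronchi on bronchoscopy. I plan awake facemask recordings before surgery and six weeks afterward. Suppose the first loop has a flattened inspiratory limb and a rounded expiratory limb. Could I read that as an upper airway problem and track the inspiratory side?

Yes, that is the right reading. Paralyzed laryngeal tissues narrow the airway during inspiration, so inspiratory flow is limited while expiration is relatively spared.

A rounded expiratory limb is falsely reassuring in a different patient, the small coughing dog with severe bronchomalacia and expiratory effort. That dog expels most of its breath early and finishes with prolonged low flow, which hardly appears on a volume axis and produces no scoop. Effort against flow-limiting airways is one possible cause, and active expiration alone is another. Your terrier has normal bronchi and exhales passively, so neither mechanism is present.

Let him settle in a quiet room with a snug mask and a neutral head position. Collect 5–10 consistent breaths without panting or movement, using the same calibrated equipment at both visits. Compare the inspiratory contour, peak inspiratory flow, and the ratio of peak expiratory to peak inspiratory flow. Use the loops as planned, and count a rounder inspiratory limb with higher inspiratory flow and a lower ratio as improvement.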